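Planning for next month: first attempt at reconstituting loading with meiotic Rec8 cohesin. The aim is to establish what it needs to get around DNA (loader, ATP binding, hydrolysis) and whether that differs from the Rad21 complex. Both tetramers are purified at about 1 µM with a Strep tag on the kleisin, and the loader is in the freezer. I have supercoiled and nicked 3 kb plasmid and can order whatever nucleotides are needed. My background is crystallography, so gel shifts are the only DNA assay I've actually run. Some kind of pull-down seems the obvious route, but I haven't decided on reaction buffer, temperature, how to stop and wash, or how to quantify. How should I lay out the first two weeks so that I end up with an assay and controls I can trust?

Use a Strep pull-down of salt-resistant plasmid, validated by release on linearization. Establish it with Rad21 first, so that a Rec8 negative is interpretable.

1. Days 1 to 3: Start with 20 µl containing 100 nM cohesin, 100 nM loader, 3 nM nicked plasmid (about 120 ng) and 0.5 mM ATP. Use 35 mM Tris pH 7.5, 1 mM MgCl2, 1 mM TCEP, 10% glycerol, 0.003% Tween-20 and 50 mM NaCl, counting salt from the protein stocks. Incubate for an hour at 30°C (37°C for mammalian proteins), alongside reactions lacking cohesin, loader or ATP.

   Stop with 500 µl cold Tris buffer containing 500 mM NaCl, 10 mM EDTA and 0.1% Triton. Capture on magnetic Strep-Tactin beads for two hours at 4°C, then wash three times at 750 mM NaCl and once at 100 mM. Digest with SDS and proteinase K for 20 minutes at 50°C. Quantify on agarose with SYBR Gold against 1 to 30% input standards.

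2. Days 4 and 5: Treat washed beads with a single-cutting restriction enzyme or buffer alone. Entrapped DNA should escape only after cutting. Aim for recovery at least fivefold above the no-cohesin background, trying supercoiled plasmid and lower reaction salt if it is weak.

3. Days 6 and 7: Compare both complexes from 2 to 60 minutes, choose a time before the plateau, and repeat the linearization test with Rec8. Check cohesin capture on a protein gel, since unequal capture mimics a loading difference.

4. Days 8 to 10: Compare no nucleotide, ATP, ADP, ATPγS and ADP with beryllium fluoride, with and without loader, on three separate days. Without hydrolysis, cohesin and loader can enclose DNA in an intermediate that passes both the cold wash and linearization tests. So split the beads after the high-salt washes and hold them in nucleotide-free 750 mM NaCl buffer for an hour, half at 32°C and half on ice, then wash again. Report the cold signal as total entrapment and the warm signal as completed loading. These conditions may need adjusting for Rec8 or proteins not from fission yeast, so check that the ATP signal persists while the beryllium fluoride signal falls. Failure with an analogue is inconclusive, so plan Walker B mutants, treated the same way, as confirmation.

Check now whether your loader also carries a Strep tag, because it binds DNA itself. If so, capture with an anti-Smc antibody. If only Rad21 loads, check Rec8's subunit stoichiometry and ATPase activity before invoking a missing meiotic factor.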